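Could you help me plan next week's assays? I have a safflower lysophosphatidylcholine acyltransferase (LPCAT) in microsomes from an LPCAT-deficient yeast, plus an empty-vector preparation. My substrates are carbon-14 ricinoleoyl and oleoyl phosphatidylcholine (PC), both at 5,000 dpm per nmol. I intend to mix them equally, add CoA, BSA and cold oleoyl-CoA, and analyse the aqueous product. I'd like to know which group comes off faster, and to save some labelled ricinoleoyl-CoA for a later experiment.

Plan to analyse the chloroform phase as well, because that is where nearly all your released ricinoleate will be. The yeast's thioesterases destroy ricinoleoyl-CoA about five times faster than oleoyl-CoA. BSA protects oleoyl-CoA but barely protects ricinoleoyl-CoA, and cold oleoyl-CoA won't stop the loss. If your enzyme behaves like other plant LPCATs, expect roughly four-fifths of the released label as free ricinoleic acid. The aqueous product alone would point to the wrong winner.

Begin by incubating a standard of each acyl-CoA with your empty-vector microsomes and working BSA concentration, so you know how stable each is in your hands.

For the assay, deliver 4.5 nmol of each PC to freeze-dried microsomes, using about 40 µg protein. Add 200 nmol CoA, 10 nmol cold oleoyl-CoA and 1 mg BSA in 100 µl phosphate buffer at pH 7.2. Allow an hour at 30 °C.

Include an empty-vector reaction and an LPCAT reaction with dithionitrobenzoic acid (DTNB). Use more DTNB than total free thiol, remembering that CoA alone is 2 mM. If DTNB cuts both products to traces, release depends on CoA. If free acid persists, suspect a phospholipase. Don't substitute a no-CoA tube, since CoA regenerated from your cold ester sustains about half the release.

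Extract with acetic acid and chloroform/methanol, and discard nothing. Run the chloroform phase on a thin-layer plate and count both free acids. Keep the denatured BSA with the aqueous phase, as it carries most of the acyl-CoA. Wash these three times with chloroform, saponify, acidify, extract, separate and count.

For each acyl group, your nmol transferred = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both fractions) / 5,000. Compare those totals for selectivity.

For your later experiment, expect only traces of intact ricinoleoyl-CoA. Recover the free ricinoleic acid and convert it separately, either chemically or with an acyl-CoA synthetase. Try that on a small portion first.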